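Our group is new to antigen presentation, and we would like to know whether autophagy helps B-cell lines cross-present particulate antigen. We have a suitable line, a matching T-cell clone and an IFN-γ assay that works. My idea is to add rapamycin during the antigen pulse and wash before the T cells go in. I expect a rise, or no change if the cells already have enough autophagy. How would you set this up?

Most people would begin with a rapamycin dose series on particles, backed by checks of viability, uptake and surface MHC-I. Those checks can all pass while the drug lowers IFN-γ for reasons unrelated to processing, even after washing. Design around that third outcome, a decrease. It rests on little evidence and its cause is unsettled, so gauge it in your own pilot.

Above all, duplicate the whole series, including vehicle, using the minimal peptide epitope. Peptide needs no processing, so a fall there exposes broader suppression. First adjust both antigens to give similar responses on the rising part of their curves, or abundant peptide may disguise the fall.

In every experiment, express each drug response as a fraction of its vehicle response. Calculate D = ln(particle fraction / peptide fraction), and test whether its mean differs from zero. This assumes that general suppression costs both arms the same proportion. Claim a processing effect only when D differs from zero and labelled-particle uptake does not explain it, then seek confirmation by perturbing autophagy another way.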